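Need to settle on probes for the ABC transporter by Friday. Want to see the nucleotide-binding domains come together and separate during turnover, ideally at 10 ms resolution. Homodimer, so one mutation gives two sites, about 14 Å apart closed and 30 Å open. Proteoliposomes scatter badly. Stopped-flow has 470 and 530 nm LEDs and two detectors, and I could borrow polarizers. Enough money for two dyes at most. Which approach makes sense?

Use tetramethylrhodamine maleimide on both cysteines and follow contact self-quenching. At 14 Å the dyes should be close enough to stack into a weakly fluorescent dimer, while at 30 Å they should mostly be apart, so closure should dim the signal and opening restore it. It needs only one dye and suits your 530 nm LED. Ordinary FRET pairs, with Förster distances near 50 Å, would transfer almost completely in both states. Skip the polarizers, since homo-FRET has the same limitation and scatter corrupts anisotropy.

Buy a single isomer. Label freshly reduced, desalted protein in detergent at pH 7 to 7.5 with a five- to tenfold excess over cysteine, for two hours at room temperature or overnight cold. Remove free dye by size exclusion before reconstitution. Aim for at least 90% labeling, because at 70% only half the dimers carry two dyes.

Test in detergent first, comparing apo protein with a closed state trapped by ATP, magnesium and vanadate to confirm which state is dimmer. Stacking should raise absorbance near 518 nm relative to 555 nm, and a sparsely labeled control should show little fluorescence change. Check ATPase activity too, because the dye dimer can stabilize closure.

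In the stopped-flow, put a bandpass filter on the LED and a 570 nm longpass on emission, and use the second detector to monitor scatter. Extrude to 100 nm, match osmolarity between syringes, and average five to ten shots at around 100 nM transporter. A typical dead time of 1 to 2 ms is ample. Molecules lose synchrony during steady turnover, so mix with ATP to see closure, then measure opening separately by chasing with excess ADP.

Hold the second dye's money until that pilot is done. If quenching on closure is weak, try a neighboring site, the other isomer or a longer linker, since the standard maleimide has almost none and a rigid interface may keep even close dyes from aligning to stack. If stacking stalls the transporter, try BODIPY FL maleimide, which also self-quenches at short range and suits the 470 nm LED.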